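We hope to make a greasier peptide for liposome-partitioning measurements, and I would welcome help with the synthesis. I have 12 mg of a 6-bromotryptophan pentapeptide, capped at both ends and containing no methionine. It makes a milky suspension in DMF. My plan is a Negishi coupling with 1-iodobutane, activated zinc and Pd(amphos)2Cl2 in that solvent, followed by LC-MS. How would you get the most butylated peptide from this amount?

Change the solvent first. Capped bromotryptophan pentapeptides that dissolve poorly in DMF often give little product in it, whereas DMSO dissolves them and improves coupling. For a 6-bromo pentapeptide, DMF-rich mixtures give high product levels with little debromination. Judge your run by the butylated peptide, because loss of bromide also includes debromination.

Dissolve your peptide in anhydrous 3:2 DMF/DMSO and degas it with argon for 30 minutes. Combine it under argon with zinc (4.4 equivalents), catalyst (10 mol%) and iodobutane (4.0 equivalents), then stir vigorously, sealed, at 40 °C for 24–48 hours.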